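Few fluorescent spots in a cell stained for DNA breaks might suggest little damage. However, the labeling enzyme probably adds natural nucleotides much faster than fluorescent ones, so a mixture rich in natural nucleotides can leave real breaks dark and uncounted.

Yeast engineered to carry several pathway enzymes on its fat droplets can make less product than yeast carrying only the best one there, probably because droplet surface is limited. In each case, the useful component loses access to something it must share.

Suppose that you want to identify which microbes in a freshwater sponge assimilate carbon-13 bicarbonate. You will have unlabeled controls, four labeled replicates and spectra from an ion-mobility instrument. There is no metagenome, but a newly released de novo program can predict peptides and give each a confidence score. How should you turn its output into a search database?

Start by asking what stays fixed as the candidate list grows.

| Case | Limited resource | Intended user | Rival |
|---|---|---|---|
| Stain | Broken ends | Fluorescent nucleotide | Natural nucleotide |
| Yeast | Droplet surface | Best enzyme | Other anchored enzymes |
| Search | One assignment per spectrum | True peptide | Wrong same-mass prediction |

With Casanovo, wrong variants fitted to the spectra can beat both true sequences and decoys. Suspect the same of your program, in which case keeping everything would undercount some assimilators and misplace their label.

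The stain is improved by supplying excess dye, but extra copies of a true sequence won't raise its score. You must exclude rivals before searching, because rejecting them afterward doesn't reinstate the losers. Casanovo's starting cutoff is above 0.99, but your scores may be scaled differently. Start near the top of their range and run complete searches at several cutoffs, with cleavage disabled and a 1% false discovery rate. If competition matters, tightening should move some spectra onto plausible reference sequences. Choose the cutoff giving the most such labeled peptides in at least two samples.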